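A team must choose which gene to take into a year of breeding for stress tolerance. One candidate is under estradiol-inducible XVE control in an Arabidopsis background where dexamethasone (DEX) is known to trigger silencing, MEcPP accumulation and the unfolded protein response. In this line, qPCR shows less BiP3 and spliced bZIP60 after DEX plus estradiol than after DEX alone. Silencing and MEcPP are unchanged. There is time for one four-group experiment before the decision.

**Do the present data justify advancing this gene?**

They do not. Estradiol itself can reduce both markers in MEcPP-accumulating plants that lack XVE, without disturbing silencing or the metabolite. An inactive gene could produce this pattern and waste the year.

**Which four groups should inform the choice?**

Grow the silencing parent and the candidate line together. After germination, give each DEX plus vehicle or DEX plus estradiol, matching doses and timing. The parent with both inducers belonged in the original experiment. It outranks unstressed baselines because DEX induction is already known, whereas estradiol's contribution is not. Evidence for the suppression is narrow, so its size must be measured locally.

**What result would support further investment?**

Calculate Ct(reference) − Ct(marker) for every replicate. Within each line, subtract the vehicle mean from the estradiol mean, then subtract the parent's difference from the candidate's. Test this genotype × estradiol interaction by two-way ANOVA. A negative value whose confidence interval excludes zero supports marker suppression by the transgene, although tolerance still needs its own test. Similar declines give no reason to favor this gene.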